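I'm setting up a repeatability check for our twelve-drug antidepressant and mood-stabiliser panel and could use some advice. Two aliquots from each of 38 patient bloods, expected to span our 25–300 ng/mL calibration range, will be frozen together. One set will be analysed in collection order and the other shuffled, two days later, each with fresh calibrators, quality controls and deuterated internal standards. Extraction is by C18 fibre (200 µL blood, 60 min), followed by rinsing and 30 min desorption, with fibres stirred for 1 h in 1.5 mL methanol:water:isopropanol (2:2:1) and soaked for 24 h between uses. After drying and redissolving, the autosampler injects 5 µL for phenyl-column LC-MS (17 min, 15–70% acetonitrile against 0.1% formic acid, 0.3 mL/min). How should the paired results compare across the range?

The aliquots share their source and freezing history, and two more days frozen should change little. Deuterated standards compensate for most variation in fibre recovery and ionisation, leaving ordinary preparation noise and a small difference between the two calibrations.

Shuffling gives each sample a different predecessor, so carryover could separate a pair if a low sample followed a high one. However, your range spans only twelvefold. Adding 5 ng/mL to a 25 ng/mL sample, a 20% error, would take nearly 2% carryover from a 300 ng/mL sample. The fibres are desorbed, stirred for an hour in 60% organic solvent at a volume vastly greater than the coating's, and then soaked for a day, which should leave far less than that. Injector and column carryover is typically around 0.1% or less with routine washing, contributing roughly 0.3 ng/mL, or about 1% at your lowest calibrator. That would be lost in the normal scatter.

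The paired results should lie close to the line of identity throughout 25–300 ng/mL, with no meaningful dependence on run order. As a rough estimate, most pairs should agree within 10–15%, widening towards 20% near the bottom. On a Bland–Altman plot for each drug, expect a mean difference near zero, with absolute differences growing with concentration and percentage differences largest at the low end.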